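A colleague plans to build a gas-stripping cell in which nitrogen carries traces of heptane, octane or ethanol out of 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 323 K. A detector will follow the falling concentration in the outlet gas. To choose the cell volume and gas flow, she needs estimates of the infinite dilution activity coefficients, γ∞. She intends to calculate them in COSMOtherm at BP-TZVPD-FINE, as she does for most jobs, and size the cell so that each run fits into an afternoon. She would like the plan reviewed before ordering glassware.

The plan needs one important change, which is that the alkane estimates should start from BP-SVP-AM1, the cheapest level. In this liquid, FINE puts γ∞ for heptane and octane about ten times too high. The stripping rate is approximately proportional to γ∞, so a run designed for an afternoon could take well over a day. BP-SVP-AM1 comes closest, although it errs low, and BP-TZVP falls further below the true values. For ethanol her choice is sound, since FINE is typically within about 30%.

The best level is not the same in every lab's results, so she should check her own setup as follows.

First, she should collect measured γ∞ for two or three alkanes and two or three small alcohols, in this liquid or its nearest relative, close to 323 K.

Second, she should predict those values at all three levels, preparing both the solutes and the ions to suit each parametrization. BP-SVP-AM1 requires AM1 geometries followed by BP/SVP COSMO single points, so her FINE files cannot be reused for it.

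Third, she should express everything on one mole-fraction basis. If the cation and anion are entered as separate components, the predicted γ∞ must be halved to give the ion-pair value, unless the program has done so already. That factor is large enough to change which level looks best.

Fourth, she should take ln(predicted/measured) for each solute and calculate its root mean square for each level, keeping alkanes and alcohols apart. Percentage error would flatter the low predictions, because an underestimate can never be more than 100% off. Getting the solutes in the right order is no test either, as even tenfold errors can leave the order intact.

She should then size the cell using the lowest-scoring level for each family, staying with FINE in a tie. If every level misses by more than her flow controller can compensate for, she should order the glassware on the basis of measured values.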